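Reading hastily, I would take a small heat signal from a porous crystal squeezed under nitrogen to mean that its structural transition is feeble. But the gas does more than transmit pressure. Some powder turns dense and inactive, and retained nitrogen probably jams other crystals.

I would misread dye leaking from lipid vesicles, too. Citrate-coated gold particles release it in saline but hardly at all in sucrose, possibly because salt stiffens the membrane. Both times, the sample gets credited with something that depends on its medium.

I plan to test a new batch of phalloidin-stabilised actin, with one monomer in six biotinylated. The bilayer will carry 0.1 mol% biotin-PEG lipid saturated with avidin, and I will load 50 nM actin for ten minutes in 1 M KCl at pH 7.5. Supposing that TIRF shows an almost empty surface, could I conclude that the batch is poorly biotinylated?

My plan also has a medium that I never vary, and anything so plentiful can turn a weak influence into a decisive one. KCl is my nitrogen or saline, and coverage is my heat signal or leakage. The reading gives no direction, but for avidin it is known: dense layers form within minutes at 50 mM KCl, and very little binds at 1 M. Salt probably screens the attraction that brings negative actin to positive avidin. So an empty field could have me discarding good actin.

High salt cannot be trusted to remove sticking while sparing biotin capture, since filaments must first reach the linker. I will load avidin at 50 mM, allow ten minutes per addition, and rinse at that same concentration. If I need 1 M, I will use neutravidin, which works at either, or native streptavidin, which needs high salt. To learn whether attachment really depends on biotin, I will load a second chamber with biotin-blocked linker, which should stay nearly bare.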